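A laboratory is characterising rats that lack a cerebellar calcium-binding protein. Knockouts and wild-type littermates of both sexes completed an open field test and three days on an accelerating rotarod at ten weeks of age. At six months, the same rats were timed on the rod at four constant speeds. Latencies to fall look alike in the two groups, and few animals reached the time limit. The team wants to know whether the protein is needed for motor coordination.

**Question 1. Do these latencies establish that the knockouts have normal coordination?**

No. Time on the rod depends on both coordination and acquired skill, and these rats had practised. Impaired animals that can still learn may catch up enough to hide a clear deficit at every speed. An identical schedule offers no protection, because one genotype may gain more from it. More rats, faster rotation and scores below the time limit do not exclude this bias either.

**Question 2. What should the team do?**

Begin by listing each rat's motor tests, with ages and trial counts. Include the accelerating sessions as training, even though they were months ago.

The most valuable step is to run the constant-speed test on six-month-old littermates that have never been on a rod. In future, put the decisive test first and reserve naive animals for later ages.

If only experienced rats remain, give them something difficult and unfamiliar, such as a rapidly reversing rod. Repeat the familiar protocol at about the same age, so that decline with age is not mistaken for an uncovered deficit. Inspect each trial and each sex before pooling, since a brief impairment can disappear in an average.

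For a direct test, randomise littermates to training or none, test all at one age, and estimate the genotype-by-experience interaction. This is the genotype gap in naive rats minus the gap in trained rats.

**Question 3. How should the outcome be interpreted and reported?**

A deficit confined to naive rats or the new task suggests compensation through practice. Normal performance there too supports preserved coordination. Without these checks, write: "In rats with earlier accelerating rotarod experience, constant-speed latencies did not differ detectably; a deficit compensated by training cannot be excluded."

The evidence for masking comes from one mouse line without randomised training, so it needs checking in rats. Its duration is uncertain, and reversals add difficulty as well as novelty. Experience makes this null ambiguous without proving impairment.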